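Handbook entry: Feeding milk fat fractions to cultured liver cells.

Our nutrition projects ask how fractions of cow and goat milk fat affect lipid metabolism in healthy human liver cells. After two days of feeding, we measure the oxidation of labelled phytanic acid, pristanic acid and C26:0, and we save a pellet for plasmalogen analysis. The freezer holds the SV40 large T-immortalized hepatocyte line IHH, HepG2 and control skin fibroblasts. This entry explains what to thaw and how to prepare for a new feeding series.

Thaw HepG2 for phytanic acid oxidation, or control fibroblasts if liver origin is unimportant. Use the fibroblasts for plasmalogens, which can be very low in HepG2.

Do not let IHH represent healthy liver. It lacks PEX7, the receptor for peroxisomal targeting signal 2 (PTS2). Phytanoyl-CoA hydroxylase and alkyl-DHAP synthase are stranded in the cytosol, so α-oxidation and plasmalogens are markedly deficient before feeding begins.

Qualify the stocks side by side, with known PEX7-deficient cells if available.

1. Stain for thiolase as well as catalase. Catalase enters by the separate PTS1 route and looks normal in IHH. Diffuse thiolase beside punctate catalase reveals a PTS2 defect, whereas two diffuse stains suggest general import failure.
2. Blot for thiolase and alkyl-DHAP synthase. Both are trimmed inside peroxisomes, so seeing only the larger precursors means they never arrived.
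3. Measure α-oxidation and β-oxidation in pmol per hour per mg protein. Both are needed because IHH oxidizes pristanic acid and C26:0 well. An isolated hydroxylase defect also lowers α-oxidation, but leaves thiolase import and plasmalogens intact.
4. Divide C16:0 or C18:0 dimethylacetal by the matching fatty acid methyl ester to measure plasmalogens. Include fibroblasts in that run, because HepG2 results vary between labs, and accept our HepG2 for this readout only if it proves comparable.
5. Co-transfect PTS2-GFP with PEX7 or, separately, PEX5L, because losing either can block this route. Look for puncta after three days. Expect only PEX7 to work in IHH.
6. Blot for PEX7 and amplify all its exons to confirm the cause. Expect IHH to give no protein band and no exon 1 product.

The defect is documented in only one IHH stock, so assume ours shares it until these checks show otherwise. Before feeding PEX7-complemented cells as normal controls, confirm that their metabolism has recovered too.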